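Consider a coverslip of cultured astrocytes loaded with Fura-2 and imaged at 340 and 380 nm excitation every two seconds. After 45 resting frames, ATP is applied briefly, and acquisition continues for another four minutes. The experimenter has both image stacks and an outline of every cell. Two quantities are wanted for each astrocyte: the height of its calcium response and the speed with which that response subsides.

Remove drift from the ratio before measuring either quantity, using an exponential fitted only to the frames preceding ATP. The two signals can fade at different rates, so neither taking their ratio nor subtracting a constant guarantees a level baseline. A sinking ratio shrinks peaks and hastens apparent recovery, while a climbing one does the reverse.

Form ratios from aligned, background-subtracted images and average over the cell-covered area. Fit D(t) = a·exp(−bt) to the 45 resting frames, letting b take either sign. Exclude the closing frames, where calcium is often still raised, or genuine signal will be removed. Extrapolate D and convert each cell's ratio to Rc(t) = R(t)·D(0)/D(t).

Next, subtract each cell's corrected resting mean, omitting values beyond two standard deviations. Read the peak A at time tp and fit A·exp[−(t − tp)/τ] to obtain the recovery time τ, inspecting the residuals.

Astrocytes that ignored ATP should now be flat throughout. The correction is unreliable if the resting period contains spontaneous waves, and unnecessary if projected drift is negligible beside the smallest response.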